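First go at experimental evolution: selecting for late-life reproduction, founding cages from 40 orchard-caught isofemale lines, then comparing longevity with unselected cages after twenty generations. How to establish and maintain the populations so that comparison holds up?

Build one mixed base population, then split it into five selected and five control cages, since the cage is your replicate. Check that the lines are all melanogaster by their males, and screen for Wolbachia. Pool ten males and ten females per line, then allow five to ten generations at 2,000 or more adults for recombination and initial lab adaptation.

Keep controls on a 14-day cycle at 25°C. For selected cages, start with eggs from adults about three weeks old, moving later as they respond. Begin with about 1,000 adults per cage and keep at least 200 to 300 alive at egg collection, or inbreeding may mask the response. Rear both regimes at 60 to 80 eggs per vial, because crowding itself alters lifespan. Change food every two days, give yeast paste before collections, never mix replicates, and hold backup vials.

Twenty selected generations will take around two years, during which controls pass through about fifty. That is normal, but report it. Freeze flies at founding and every five generations for sequencing.

Nora and other faecally spread viruses can shorten life unnoticed, so uneven infection could mimic or mask a response. Test aged flies by RT-qPCR at founding and before assays. If any are positive, bleach eggs from every population (3% bleach, three minutes, two rinses), rear on fresh food and retest.

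Before assaying, rear all populations on the same schedule for two generations to remove parental age effects. Measure about 100 flies per sex per cage, simultaneously and blind, with cage as a random effect. Include early fecundity to catch trade-offs, and do a trial assay at generation ten.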